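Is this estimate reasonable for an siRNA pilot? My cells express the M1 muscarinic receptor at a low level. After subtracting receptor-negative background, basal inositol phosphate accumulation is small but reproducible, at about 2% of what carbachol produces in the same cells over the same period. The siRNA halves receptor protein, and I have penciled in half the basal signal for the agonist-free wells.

Yes, half is a sensible prediction. Proportional scaling fails when an abundant, strongly constitutive receptor such as US28 appears to push the pathway near its ceiling unaided, so that losing protein barely changes the output. Your basal signal is only 2% of what the same cells produce with carbachol, which puts it far below that ceiling.

Go ahead and multiply the background-subtracted basal value by 0.5, adding the background back if you want the expected raw reading. Include enough replicate wells to resolve such a small difference.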